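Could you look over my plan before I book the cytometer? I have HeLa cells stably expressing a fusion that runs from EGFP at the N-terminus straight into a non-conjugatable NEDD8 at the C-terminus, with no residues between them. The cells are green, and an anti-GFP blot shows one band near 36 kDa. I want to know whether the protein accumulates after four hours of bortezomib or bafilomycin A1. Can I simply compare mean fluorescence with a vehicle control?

Yes, that is a reasonable readout for this construct. The detail I checked was the order of the domains. When non-cleavable NEDD8 is joined directly to the N-terminus of GFP, the fusion can be nearly dark in mammalian cells, so protein accumulates with little change in fluorescence. That arrangement needs a spacer and a check of fluorescence per unit of protein. Your NEDD8 sits at the C-terminus of EGFP, where this loss has not been seen, so you have no reason to reclone.

Go ahead as planned. Treat parallel wells with each drug or matched vehicle for four hours, and include parental HeLa cells to measure autofluorescence. Gate on live single cells, keep the detector settings fixed, and make sure the brightest cells stay on scale. Subtract the parental mean from each sample mean, then divide the corrected treated value by the corrected vehicle value. Repeat on separate days, with your usual controls showing that each drug worked. You can read a reproducible increase as accumulation of the fusion.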